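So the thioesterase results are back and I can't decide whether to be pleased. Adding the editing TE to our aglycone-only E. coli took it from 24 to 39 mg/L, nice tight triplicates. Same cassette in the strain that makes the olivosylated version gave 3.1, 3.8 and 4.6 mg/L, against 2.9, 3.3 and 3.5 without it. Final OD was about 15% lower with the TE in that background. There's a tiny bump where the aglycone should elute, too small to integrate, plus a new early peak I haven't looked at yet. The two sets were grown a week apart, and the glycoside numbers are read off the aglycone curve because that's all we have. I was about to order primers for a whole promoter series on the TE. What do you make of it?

Be pleased about the aglycone result, but hold the primers. A gain of about 60% is convincing, whereas 3.8 versus 3.2 mg/L with overlapping triplicates is unresolved. The bigger prize is the apparent sevenfold gap between backgrounds without TE. Adding a sugar pathway can collapse polyketide output, and sugar supply can be worth improving even with almost no aglycone left over.

Check that early peak by LC-MS and UV on your existing extracts, with and without TE. I'd consider these explanations, in order:

- Sugar metabolism may be holding output down, since host pathways drain olivose's precursor, TDP-4-keto-6-deoxy-D-glucose. The lower OD also suggests burden, so compare soluble synthase and plasmid retention between backgrounds. If either is down, try gentler induction, but cutting sugar cassette copy number can lower titre.
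- Material may be diverted or degraded. An early peak 18 mass units above the aglycone or glycoside suggests a ring-opened or hydrated form, while an extra 162 suggests a hexose adduct. Truncated chains would suggest excessive TE activity and favour weaker expression. If the peak grows late, harvest earlier.
- The aglycone curve may understate the glycoside. It is reasonable for UV with an unchanged chromophore, after correcting for molecular weight, but unreliable for MS. Either way, it shouldn't hide a relative TE effect. Check the extracted aqueous phase for lost product too.

Next, grow all four strains together, since background is currently confounded with week. Use five or six independent colonies for each glycoside strain and sample at two or three times. In extra flasks of the glycoside strain, feed about 20 mg/L aglycone after induction.

If feeding raises the glycoside, polyketide supply is limiting, though the sugar pathway could still be why. If the early peak rises, chase the side reaction. If the aglycone just sits there, assuming it enters the cells, work on TDP-olivose supply and the transferase.

If glycoside plus aglycone stays far below the aglycone-only output in molar terms, and losses don't explain it, delete rmlC, wecDE and vioAB where present, keeping rmlA and rmlB to make the precursor. The gain is uncertain for olivose, so compare with the parent in triplicate. Then try extra sugar gene copies, followed by a small series of three TE strengths.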